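When two RNA counting methods agree, it is easy to conclude that the count is natural. However, fluorescent beacons loaded into living cells can increase their target RNA, probably by stabilising it. Both methods then count the same inflated pool.

Similarly, driving cultured heart cells at a common rate can conceal inherited differences in beat duration, probably by pre-empting a drift in voltage. In both cases, preparing to measure changes the quantity, and only an undisturbed comparison exposes the change.

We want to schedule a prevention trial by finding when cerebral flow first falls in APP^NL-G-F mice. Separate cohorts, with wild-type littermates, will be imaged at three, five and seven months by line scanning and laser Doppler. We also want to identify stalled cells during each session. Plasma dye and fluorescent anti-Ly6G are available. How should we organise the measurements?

Identifying live cells means attaching something to them, and an attached probe can alter the process they control. Match the parts:

- The beacon or pacing stimulus corresponds to anti-Ly6G.
- The two agreeing counts correspond to line scans and Doppler.
- The concealed difference corresponds to an early flow deficit.

Labelling first could therefore date the onset too late, with both instruments agreeing.

Even a non-depleting 0.1 mg/kg can increase flow in amyloid mice but not wild-types, probably by weakening neutrophil adhesion. Beacons can be titrated down, but no inert labelling dose is established here, so rely on order. Record flow and count stationary shadows in the plasma first, and date onset from those data. Add antibody last, accepting that later stall counts may be low. Because laboratories report differing effects, check each age by following flow after antibody or vehicle in both genotypes.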